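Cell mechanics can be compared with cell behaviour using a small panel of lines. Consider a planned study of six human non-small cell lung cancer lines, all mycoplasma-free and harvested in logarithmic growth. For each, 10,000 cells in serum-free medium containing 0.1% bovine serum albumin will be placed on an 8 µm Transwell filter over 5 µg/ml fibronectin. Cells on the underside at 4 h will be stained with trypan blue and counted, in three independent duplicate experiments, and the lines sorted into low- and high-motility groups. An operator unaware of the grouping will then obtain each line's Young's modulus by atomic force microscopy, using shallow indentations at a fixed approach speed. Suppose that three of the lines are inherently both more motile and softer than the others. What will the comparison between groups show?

I first wonder whether the filter ranks something other than motility. Crossing an 8 µm pore involves deformation and a response to fibronectin, so soft or strongly adherent cells could be favoured. To scramble the groups, though, those differences would have to outweigh the inherent motility difference. Here the motile lines are also the softer ones, so easier squeezing would reinforce the ranking, and fibronectin is a substrate most such lines can use. Four hours without serum leaves little room for differences in growth.

Next I consider the stain. Live cells exclude trypan blue, so the filters need the usual fixation and permeabilisation before staining, after which it serves as a general counterstain.

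On the mechanical side, a common cantilever calibration error would scale all the moduli alike. Substrate stiffening would not cancel between flat and rounded cells, but shallow indentation keeps it small, and the fixed speed makes the viscous contribution comparable.

I therefore expect the three softer lines to fall into the high-motility group, which will show a lower Young's modulus than the low-motility group. That is an association between softness and Transwell migration across six lines, and would not by itself show that softness causes motility.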